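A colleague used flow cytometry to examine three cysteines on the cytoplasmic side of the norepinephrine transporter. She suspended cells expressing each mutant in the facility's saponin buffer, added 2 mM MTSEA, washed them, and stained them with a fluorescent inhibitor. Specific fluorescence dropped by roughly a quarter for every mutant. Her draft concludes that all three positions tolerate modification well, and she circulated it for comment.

Small drops like these arise either when modification does little or when few transporters get modified. Cytometry does not remove that ambiguity, and even millimolar MTSEA can have poor access through lightly permeabilized membranes. She should run MTSEA curves at saponin doses from zero to above the facility's recipe, each normalized to matching reagent-free cells. She should then use the lowest dose giving maximal inhibition, checking that specific binding survives saponin alone and, by microscopy, lies at the membrane. Tolerance becomes plausible only if partial inhibition plateaus with both saponin and MTSEA.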